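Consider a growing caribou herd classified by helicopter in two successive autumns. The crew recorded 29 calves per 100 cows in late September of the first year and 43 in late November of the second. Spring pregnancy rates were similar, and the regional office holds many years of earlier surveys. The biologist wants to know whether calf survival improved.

Although calves keep dying, later counts can give higher ratios, possibly because mothers join visible groups last. Two months could produce this entire gain. Evidence for the effect is limited, so estimate it locally. Regress ratios from past growth years on day of year and year, allowing each herd its own intercept. Multiply the daily slope by the days separating the two calendar dates, and subtract that from 43. Repeat at both confidence limits of the slope, and include sampling error. Claim improvement only if the gain over 29 persists throughout.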